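An interaction that relies on nearby components weakens when they are omitted. Purified trimers of the scaffold protein gephyrin, for instance, retain their partner collybistin during chromatography only with added lipids. Larger gephyrin assemblies manage without, probably because they permit a self-contact that trimers suppress.

Likewise, certain small antibody fragments stain a cell-surface receptor only when a drug is bound, possibly because the drug completes their binding site. Both minimal tests reject real partners.

**Worked case**

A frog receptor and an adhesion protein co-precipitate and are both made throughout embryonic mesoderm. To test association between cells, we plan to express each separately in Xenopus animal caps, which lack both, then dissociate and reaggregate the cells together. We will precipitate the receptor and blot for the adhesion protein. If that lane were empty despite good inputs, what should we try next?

Separating proteins that normally share a membrane may withdraw support, just as omitting lipid or drug does. The receptor has lost its adjacent adhesion protein, so the empty lane could be a false negative.

Some complexes between cells form only when the bait cell also carries the partner. Whether this one does must be tested. Because the restored helper is also the prey, use two cytoplasmic tags that spare binding motifs. Mix cells expressing receptor plus HA-tagged partner with cells expressing Myc-tagged partner, and blot the precipitate for Myc. Signal above no-bait, uninjected-neighbour and combined-lysate controls would support a complex between cells that needs partner on both sides.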